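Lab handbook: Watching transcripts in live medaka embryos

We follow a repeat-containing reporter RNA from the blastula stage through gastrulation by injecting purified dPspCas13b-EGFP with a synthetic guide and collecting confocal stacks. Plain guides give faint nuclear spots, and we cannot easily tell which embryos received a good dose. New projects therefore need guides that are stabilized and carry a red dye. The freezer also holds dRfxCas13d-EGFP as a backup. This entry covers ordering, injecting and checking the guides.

Put all dyes and stabilizing chemistry on the guide's free spacer end, and leave the direct repeat native. Do not copy a Cas9 order with both ends protected. Cas13 must recognize the repeat, and Cy3 on that end can abolish dPspCas13b labeling.

1. **Find the spacer end.** This choice matters most. PspCas13b guides run 5′-spacer-repeat-3′, so modify the 5′ end. RfxCas13d guides run 5′-repeat-spacer-3′, so modify the 3′ end, where 2′-O-methyl phosphorothioate (MS) works.

2. **Write an explicit order.** For PspCas13b, request 5′-Cy3-spacer-repeat-3′-OH with the repeat unmodified. Cy3 alone improves contrast. MS on the three terminal spacer nucleotides is optional with the dye and sufficient without it.

3. **Synthesize on an ordinary support,** since the 3′ end needs nothing. Add Cy3 as the last phosphoramidite and deprotect mildly to preserve it, or couple its NHS ester to a 5′ amino linker. Purify by HPLC to remove free dye and truncated RNA.

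4. **Preassemble and inject.** Mix about 5.6 µM protein with 8.4 µM guide so that the protein arrives loaded. Include reporter plasmid at 50 ng/µL and inject about 1 nL at the one-cell stage.

5. **Titrate against signal-to-noise.** A third as much guide may suffice. Extra dPspCas13b tends to raise background, whereas extra dRfxCas13d can help.

6. **Pilot beside unmodified and non-targeting guides,** and confirm spots by single-molecule FISH. Red fluorescence proves only delivery.

7. **Score nuclear puncta in the EGFP channel.** Exclude the larger nucleolar aggregates, and remember that cytoplasmic Cy3 puncta can be nonspecific.

8. **Try spacer-modified guides before abandoning an ortholog,** because some label only with modified guides.

These rules and doses come from zebrafish, so the medaka pilot is essential. Evidence against modifying the repeat is narrow. Disturbed folding or recognition is the likely but unproven cause, and MS alone there might be harmless.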